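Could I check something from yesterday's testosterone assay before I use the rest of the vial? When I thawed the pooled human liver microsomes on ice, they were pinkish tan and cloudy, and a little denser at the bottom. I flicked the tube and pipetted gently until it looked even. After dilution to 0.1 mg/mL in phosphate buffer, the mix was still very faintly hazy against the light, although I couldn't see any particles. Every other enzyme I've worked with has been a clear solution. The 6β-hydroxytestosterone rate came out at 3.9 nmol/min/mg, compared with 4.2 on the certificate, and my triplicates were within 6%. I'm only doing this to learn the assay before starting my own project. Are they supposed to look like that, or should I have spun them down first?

Yes, they are supposed to look like that, and you were right not to spin them. Microsomes are tiny membrane vesicles with the P450s embedded in them, so they form a cloudy suspension that scatters a little light even at 0.1 mg/mL. The pinkish tan colour comes largely from haem proteins, and some settling is normal. Spinning could pellet part of your enzyme.

Your rate is 93% of the certificate value, which is excellent agreement between laboratories, and triplicates within 6% show that you mixed and pipetted well. Go ahead with the rest of the vial:

1. If you refroze it at −80 °C, thaw it as before, since a couple of freeze-thaw cycles usually cost little activity. If it spent the night on ice or in the fridge, keep it for practice, as the rate may be lower.
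2. Mix gently before each withdrawal, including from the diluted suspension, and avoid foaming.
3. Freeze any undiluted remainder in single-use aliquots at −80 °C, and make dilutions fresh each day.

A useful next exercise is to run 5, 10 and 20 minutes at two protein concentrations to find where product formation is linear, as you will need to do that for your own project.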